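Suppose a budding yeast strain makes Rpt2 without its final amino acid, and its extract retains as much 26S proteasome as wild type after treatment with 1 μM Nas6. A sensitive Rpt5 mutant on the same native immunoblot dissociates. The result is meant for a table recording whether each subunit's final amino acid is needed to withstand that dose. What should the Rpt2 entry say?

The usual reading equates an unchanged band with a dispensable part, which fails when the claim covers more than was deleted. Rpt2's one-residue deletion can miss a contribution that removing its whole three-residue HbYX motif exposes.

Start from what produces these bands. The Rpt5 response establishes that Nas6 was active. The Rpt2 strain differs from wild type by one residue, so their comparison tests that residue, which is exactly what the table asks about. Deletion and claim therefore match. Enter that Rpt2's final residue is not detectably required for resistance to 1 μM Nas6.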